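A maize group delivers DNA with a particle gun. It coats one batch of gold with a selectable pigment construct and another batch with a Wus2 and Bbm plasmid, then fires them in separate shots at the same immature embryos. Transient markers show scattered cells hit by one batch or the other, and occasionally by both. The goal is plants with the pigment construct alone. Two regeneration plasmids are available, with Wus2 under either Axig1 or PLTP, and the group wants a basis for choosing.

Let T be the number of cells per embryo that stably receive only the pigment construct. Let f be the fraction of these exposed to enough WUS, and let s be the chance that a stimulated cell survives selection and forms a plant. For N embryos, the expected number of useful events is roughly N × T × f × s.

These cells have no Wus2 transgene, so f depends on the output of nearby cells hit by the other shot. A weak source can leave f close to zero, and then raising N or T achieves almost nothing. Success with Axig1 on a single plasmid is no guide, since there each recipient supplies itself.

Choose the strong PLTP promoter for Wus2, and use it for Bbm as well. Aim both shots at the same surface, select for the pigment construct's marker, and reject morphogene carriers by PCR.

This argument extends limited evidence from mixed Agrobacterium infections, whose ratios and yields may not transfer to bombardment. Test it by comparing independent, morphogene-free events per embryo for the two plasmids.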